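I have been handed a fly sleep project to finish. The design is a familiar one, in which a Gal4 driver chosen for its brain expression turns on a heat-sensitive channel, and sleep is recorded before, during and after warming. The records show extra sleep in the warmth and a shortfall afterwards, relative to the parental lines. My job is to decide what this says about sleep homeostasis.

I have two effects here, and nothing yet shows that they come from the same cells. If the driver also labels the ventral nerve cord, cord neurons could cause the shortfall while brain neurons induce sleep. Parental controls would look the same either way. The evidence for such a split is limited to one driver, so I need to test mine.

Provided my target cells lack tsh, I will repeat the experiment with and without tsh-Gal80, including both parental controls in each condition. GFP imaging at fixed settings must show the cord cleared and the brain target retained. All genotypes will run together, with the original sex and lighting, through a 22°C baseline, 24 hours at 29°C and a full recovery day.

For each phase, I will subtract the controls' change from baseline from the experimental change, then test whether Gal80 alters that difference. Comparable induction without the shortfall would mean I should not call it rebound. If both survive, homeostasis stays possible. If neither does, I cannot credit the brain target alone.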